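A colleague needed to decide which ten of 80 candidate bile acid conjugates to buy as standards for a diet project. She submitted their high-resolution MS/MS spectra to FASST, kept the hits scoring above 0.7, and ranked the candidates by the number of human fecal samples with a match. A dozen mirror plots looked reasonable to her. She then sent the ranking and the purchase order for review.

Filtering on the reported cosine and viewing a few plots is customary, but that score comes from simplified spectra and can inflate counts severalfold, unevenly across compounds. Hold the order and retrieve every hit's raw spectrum. Pair peaks one-to-one within 0.02 Da and recompute cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²) from consistently scaled intensities, using paired peaks above the line and all peaks below it. Retain hits exceeding 0.7 with at least three matched ions, check each candidate's losses, and rank again. The ten worth buying may change.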